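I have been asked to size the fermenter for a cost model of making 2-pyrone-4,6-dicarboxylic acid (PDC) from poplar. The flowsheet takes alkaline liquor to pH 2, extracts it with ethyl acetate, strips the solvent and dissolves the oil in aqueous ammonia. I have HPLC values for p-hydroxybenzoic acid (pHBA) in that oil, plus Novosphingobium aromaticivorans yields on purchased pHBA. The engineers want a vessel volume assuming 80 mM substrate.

I cannot borrow those yields. The oil probably holds other acids, so neutralizing it can take about four ammonium ions per pHBA. That means over 300 mM, and conversion starts suffering near 100 mM. Extra aromatics won't compensate.

I'll request a batch extracted at pH 5.5, back-extracted into plain water, concentrated and then neutralized. Its molar ratio of ammonium to pHBA should approach one. Even then, biomass feeds above roughly 50 mM are unproven, so I'll size the vessel from that batch's measured yield at 45 mM.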